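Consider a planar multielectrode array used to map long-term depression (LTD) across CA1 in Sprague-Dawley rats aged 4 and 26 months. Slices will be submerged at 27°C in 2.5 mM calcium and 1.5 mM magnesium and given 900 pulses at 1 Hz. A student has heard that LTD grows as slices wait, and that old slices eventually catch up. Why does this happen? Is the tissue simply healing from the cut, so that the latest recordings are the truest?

The growth is real, and it belongs to the tissue, so an array encounters it just as a glass electrode does. Trains delivered 1–3 hours after dissection produce no LTD. At 3–5 hours, aged slices reach roughly half the adult level or less. By 5–7 hours, LTD is robust at both ages and little of the gap remains.

Why it grows has not been established. A rise in resting intracellular calcium is one possibility. The slices might be healing, but they might equally be drifting away from their living condition, so neither early nor late recordings can be taken to represent the intact brain.

More is known about the early age gap. In this strain, weak activation of the NMDA receptor co-agonist site contributes to it, and 100 µM D-serine removes it. At 5–7 hours, D-serine still enhances only aged LTD, lifting it above the adult level. Catching up therefore does not mean that the two ages have equal capacity.

In practice, waiting until late would miss the deficit, and averaging the whole day would conceal it. Extra electrodes are no help, because all the channels under a slice share one time since cutting.

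Begin by recording the moment of dissection as time zero. Assign fresh slices from each rat to trains at 3–5 hours and at 5–7 hours, allowing beforehand for placement on the array and a stable baseline. Note when each train actually begins, and balance those times between ages within both windows. Keep magnesium at 1.5 mM, since 2.5 mM postpones LTD beyond seven hours, roughly halves it and leaves no age gap.

For analysis, express each responding channel's depression as a percentage of its baseline, average the channels within a slice, and then average slices within each rat and window. Present one adult-versus-aged map and comparison for 3–5 hours and a second for 5–7 hours.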